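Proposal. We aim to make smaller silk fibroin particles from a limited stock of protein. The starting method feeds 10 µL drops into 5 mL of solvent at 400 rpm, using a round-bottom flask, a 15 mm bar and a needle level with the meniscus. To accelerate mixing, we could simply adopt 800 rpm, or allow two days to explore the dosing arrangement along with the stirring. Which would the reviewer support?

Review. The starting method introduces its feed almost at rest, at the top of the vessel. Material delivered that way probably remains outside the main flow for a time, whereas a short fall would bury it there at once. By changing only the speed, you would leave the silk with this handicap and miss a potentially larger improvement. You might also waste scarce protein, as hard stirring can sharply reduce fibroin yield.

I support the two days. In this geometry, lifting the needle 3.5 cm divides mixing time by about five to eight at 400–800 rpm, compared with three to five for doubling the speed. A raised needle at your present speed can thus rival the proposed 800 rpm. At 200 rpm it offers no such advantage, which is why both variables belong in one experiment.

Map three heights, 0, 1.75 and 3.5 cm, against those three speeds using filmed indicator neutralisations, at least four apiece. This consumes no silk. Then take the best few settings into protein, including 1.75 cm at 400 rpm as a likely compromise. Hold needle bore and flow rate steady so that shear stays constant, and select on yield as well as size and polydispersity.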